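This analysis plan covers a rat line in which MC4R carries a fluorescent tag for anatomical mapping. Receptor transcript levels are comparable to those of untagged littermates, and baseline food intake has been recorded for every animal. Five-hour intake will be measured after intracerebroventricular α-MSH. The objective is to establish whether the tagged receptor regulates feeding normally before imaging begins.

The primary test will be the genotype-by-dose interaction on intake relative to baseline. Conditions will be vehicle, the minimum α-MSH dose reliably active in untagged littermates, and five times that minimum. Conventional nanomole dosing is excluded because saturation can conceal reduced potency. In humanized mice, roughly 40 pmol can reveal a defect that 200 pmol obscures, but this guidance is uncertain, so a rat pilot will fix the amounts. Impairment restricted to the lower dose will be classified as reduced sensitivity. Uniformly maximal responses will trigger testing at smaller doses.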